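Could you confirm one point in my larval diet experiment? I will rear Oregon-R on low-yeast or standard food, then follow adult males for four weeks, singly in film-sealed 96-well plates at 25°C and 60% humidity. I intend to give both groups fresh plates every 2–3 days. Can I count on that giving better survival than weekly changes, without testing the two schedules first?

Yes. Oregon-R males housed that way survive four weeks better with changes every 2–3 days, and you need no pilot to adopt that routine. Weekly changes would add housing deaths that could muddy your diet comparison, even in larger wells. Transfer both groups together and score them on the same days.

Whether this gives flies their entire normal lifespan remains unsettled, so a later study running to the last death should include ordinary vials. For your four-week comparison, go ahead with transfers each Monday, Wednesday and Friday.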